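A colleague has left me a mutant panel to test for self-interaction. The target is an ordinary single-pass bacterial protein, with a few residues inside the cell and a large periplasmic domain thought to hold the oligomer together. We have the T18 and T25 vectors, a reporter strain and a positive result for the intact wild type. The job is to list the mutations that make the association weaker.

What does that positive actually tell me? It shows that I can detect association. It doesn't show that I could see a decrease, and anchored constructs may light up for every mutant regardless of damage.

I'll therefore give up native topology deliberately. My primary fusions will contain the entire periplasmic domain, including the stretch nearest the membrane, with an N-terminal tag replacing the tail and anchor. Without a signal peptide, they will meet in the cytoplasm. This makes sense only if the domain can fold there and the transmembrane segment isn't driving association.

I need a strong wild-type signal over empty vectors first. Then I can compare pairs mutated in both partners, with intact versions alongside. A mutation makes my list if the free domain loses signal while its immunoblot band holds up, whatever the intact version does.

There isn't much evidence on how widely this works, so I'll crosslink a few hits and non-hits at full length in cells. The list won't tell me whether a mutant is more or less active.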